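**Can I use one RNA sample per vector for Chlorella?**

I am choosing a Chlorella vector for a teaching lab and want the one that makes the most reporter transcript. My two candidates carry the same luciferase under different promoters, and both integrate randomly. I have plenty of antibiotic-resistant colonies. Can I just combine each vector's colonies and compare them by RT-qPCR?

Count the glowing clones first. Resistance does not guarantee expression, and a largely silent mixture can leave both vectors near RT-qPCR background, however many colonies you include.

Test equally many per vector, perhaps 160, for luciferase. If most glow for both, combine away. If only a handful do, prepare RNA from each vector's brightest five, call it a top-expresser comparison, and list the proportion glowing separately.

This concern is borrowed from Chlamydomonas, where evidence is modest and mixed, so check that your Chlorella RNA signal clears untransformed controls and rises with luminescence.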